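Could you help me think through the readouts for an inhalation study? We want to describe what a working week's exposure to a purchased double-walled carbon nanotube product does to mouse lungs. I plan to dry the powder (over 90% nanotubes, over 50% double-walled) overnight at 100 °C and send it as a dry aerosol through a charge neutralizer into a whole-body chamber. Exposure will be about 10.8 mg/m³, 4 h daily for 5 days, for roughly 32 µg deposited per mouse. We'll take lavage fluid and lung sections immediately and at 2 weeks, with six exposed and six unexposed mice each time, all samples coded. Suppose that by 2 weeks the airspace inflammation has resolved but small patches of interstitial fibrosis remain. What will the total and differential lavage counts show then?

The obvious expectation is that the two-week counts will look much like those of your unexposed mice. Total cells should be at or near control levels, with macrophages making up roughly 90–95% or more, neutrophils no more than a percent or two, and few lymphocytes or eosinophils. Any rise in neutrophils seen immediately after exposure will have subsided.

What could undo this is the persistence of the material. Much of a 32 µg deposit will probably still be in the lung, and you might expect that, together with the fibrosis, to keep the counts high. For that to happen, though, cells would have to keep accumulating in the airspaces, which is the very process you are supposing has resolved. Lavage collects free cells from airway and alveolar surfaces. It recovers essentially none of the fibroblasts, collagen or macrophages within the alveolar walls, and small fibrotic patches are unlikely to alter fluid recovery appreciably. Retained nanotubes will probably show as black inclusions in some macrophages on your cytospins, but those cells still count as macrophages.

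So the expectation holds. Total and differential counts should be back to about control values, with any slight macrophage excess hard to distinguish at six mice per group. The fibrosis will show in your coded sections, best with Sirius red or trichrome staining, even though the lavage counts indicate recovery.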